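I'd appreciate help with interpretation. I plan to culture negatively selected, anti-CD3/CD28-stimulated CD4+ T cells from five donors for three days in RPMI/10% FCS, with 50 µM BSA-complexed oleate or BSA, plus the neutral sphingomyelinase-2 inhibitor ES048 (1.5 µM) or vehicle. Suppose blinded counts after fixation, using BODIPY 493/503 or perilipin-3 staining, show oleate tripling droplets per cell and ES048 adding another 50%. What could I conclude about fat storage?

Your counts would put oleate alone at three times the BSA baseline and oleate plus ES048 at about 4.5 times. BODIPY marks the neutral lipid core and perilipin-3 the droplet coat, so agreement between them in blinded counts is good evidence that these are real droplets.

Apoptotic cells can also accumulate droplets, so could either treatment simply be killing cells? Albumin-bound oleate at 50 µM in 10% serum is a mild load of a well-tolerated fatty acid, which activated T cells readily esterify. There is also little reason to expect substantial death from the inhibitor at this dose, since blocking sphingomyelinase reduces production of ceramide, which generally favours apoptosis. As a rough illustration, even if an extra tenth of the counted cells were dying, each would need six times as many droplets as its oleate-loaded neighbours to raise the mean by 50%. Death widespread enough to explain the result should be conspicuous as shrunken, fragmented cells, so I would not favour that explanation.

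Compare treatments within each donor, with n = 5, and use the ES048-plus-BSA arm to see whether the effect requires added fat. With a consistent pattern across donors, you could conclude that oleate increases fat storage, measured as droplet number, in activated CD4+ T cells, and that ES048 enhances it, consistent with neutral sphingomyelinase-2 normally restraining droplet accumulation.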